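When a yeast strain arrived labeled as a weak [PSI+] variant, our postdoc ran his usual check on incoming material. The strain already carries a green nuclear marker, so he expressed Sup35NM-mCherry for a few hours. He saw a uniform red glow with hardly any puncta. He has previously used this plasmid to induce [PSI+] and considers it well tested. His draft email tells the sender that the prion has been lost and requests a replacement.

The email should wait, because a strain that retained [PSI+] would probably give the same picture. Sup35NM-mCherry tends to miss existing aggregates. The likely, though unproven, reason is that proteases release glowing fragments that spread through the cytoplasm. His earlier success shows only that the fusion can induce the prion, which it can do while still failing as an imaging reporter.

The essential repair is to switch to Sup35NM-TagRFP-T, which suits his green marker, and verify it in a confirmed [PSI+] strain. He should treat that strain, a [psi-][pin-] strain and the new arrival together with 50 µM copper sulfate, imaging as soon as the positive has distinct puncta. Should it never develop them, the run cannot support a negative.

He can then compare the proportions of cells with puncta, listing rings and rods apart as signs of fresh aggregation. Before reporting a loss, he should also check for SDS-resistant Sup35 on a semi-denaturing agarose gel. For now, the strain's status is unknown.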